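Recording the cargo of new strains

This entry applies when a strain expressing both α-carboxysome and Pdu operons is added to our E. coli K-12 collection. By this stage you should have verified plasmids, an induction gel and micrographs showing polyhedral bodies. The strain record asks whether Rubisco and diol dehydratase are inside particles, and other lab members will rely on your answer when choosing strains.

1. Divide the culture into two bottles before lysis. This matters most, because a single purification can miss one whole population even when the diameters match.
2. Follow the standard carboxysome protocol for one bottle and the standard Pdu protocol for the other. Change neither, since their selectivity is unexplained and a combined version may lose particles.
3. Retain lysates, supernatants and unwanted pellets. You must search these before recording any enzyme as unencapsulated.
4. Test both products for both enzymes, giving four results. Finding only Rubisco in the first and only dehydratase in the second is consistent with both being packaged.
5. Blot each product for both shell families and examine it by electron microscopy to confirm integrity. Shells can be mixed while cargo stays largely separate, so shell bands cannot replace activity assays.
6. Pass single-operon strains through both protocols. This measures carry-over and checks whether behaviour known from Salmonella holds in our host.
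7. View both cargoes by two-colour imaging in intact cells, because particles containing both could escape either purification.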